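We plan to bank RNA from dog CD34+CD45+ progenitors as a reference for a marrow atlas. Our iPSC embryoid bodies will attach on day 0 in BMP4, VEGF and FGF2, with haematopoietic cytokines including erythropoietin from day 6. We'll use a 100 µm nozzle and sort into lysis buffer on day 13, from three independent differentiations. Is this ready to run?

Best answer: Look at the unsampled week between changing the medium and collecting. Whenever something is both supplied and removed, it can peak and subside inside a gap like that. In mouse MRI, manganese injected into the cortex can brighten distant brain regions within hours and fade there by the next day, probably because clearance overtakes supply.

Your sort is the next-day scan. Why these progenitors disappear is unknown, but on day 13 you should expect mostly more differentiated blood cells and little or nothing in your gate, in all three runs.

So move the sort to day 7. It feels premature, but in this dog protocol CD34+CD45+ cells emerge with the first round cells on days 6–7 and can be lost by day 9. The new medium doesn't need several days to act. That timing apparently comes from one line, so first stain yours daily from day 5 to day 9. Then sort live, single, double-positive cells on the best day, and label the RNA as coming from primitive-like progenitors.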